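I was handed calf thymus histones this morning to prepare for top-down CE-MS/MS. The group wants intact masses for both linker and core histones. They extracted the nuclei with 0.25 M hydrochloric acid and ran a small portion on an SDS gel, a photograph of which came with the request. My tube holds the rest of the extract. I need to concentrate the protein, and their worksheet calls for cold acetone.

Is acetone a concern here? It causes trouble when histones have been eluted from gels into basic SDS buffer. There it can leave H1 undetectable and add +98 Da satellites, probably through base-promoted acetone condensation, even on ice. For such a sample I would use about 25% trichloroacetic acid. But my protein is in hydrochloric acid, and only the portion used for the photograph ever met SDS. The basic conditions are absent. I will precipitate with cold acetone as written and dry the pellet before adding buffer.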